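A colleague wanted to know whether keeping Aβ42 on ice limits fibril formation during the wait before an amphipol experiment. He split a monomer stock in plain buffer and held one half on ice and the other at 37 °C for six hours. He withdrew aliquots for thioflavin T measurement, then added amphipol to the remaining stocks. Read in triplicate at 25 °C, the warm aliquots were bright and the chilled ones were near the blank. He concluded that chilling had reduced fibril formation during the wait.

His conclusion is sound. Weak fluorescence becomes suspect when the measured sample contains something that might bind fibrils and keep dye away from them. Non-ionic amphipol is one such additive, since Aβ42 monomer incubated with it can yield many fibrils and very little signal, possibly through coating. A claim about that mixture would need support from electron microscopy.

Here, however, the aliquots were withdrawn before any polymer was added. The peptide he measured never encountered amphipol, either during incubation or in the reader. Both sets also shared a buffer, a peptide concentration and a reading temperature, and the warm sample shows that the dye responds to fibrils under those conditions.

He should finish the analysis in the ordinary way by subtracting the dye blank, averaging the triplicates and reporting both values with their spread. Grids are not required for this comparison. His statement is properly confined to fibril formation during the six-hour wait, and he can go on keeping his stock on ice for that purpose.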